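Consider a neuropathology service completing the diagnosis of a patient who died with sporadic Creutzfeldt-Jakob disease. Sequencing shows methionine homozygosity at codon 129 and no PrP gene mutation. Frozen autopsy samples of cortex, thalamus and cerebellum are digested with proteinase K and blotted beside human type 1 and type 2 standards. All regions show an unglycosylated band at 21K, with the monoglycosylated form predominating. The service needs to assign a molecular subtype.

The tissue on this blot is the patient's own brain, with no intervening passage. That matters because an experimental recipient can change the fragment observed. Goat BSE, for example, sometimes yields 21K instead of 19K in rodents, so identifying it there requires relative transmission efficiencies across hosts as well as individual blots. Here there is no recipient, and the band describes the very disease being classified.

The conventional procedure therefore applies. First, verify that digestion is complete and that the standards are clearly separated. Next, match the unglycosylated band to a standard, with 21K denoting type 1 and 19K denoting type 2. Inspect every sampled region, since both types can coexist in one patient. Finally, combine the protein type with the codon 129 genotype and check that the histology agrees.

Type 1 throughout, in a methionine homozygote, gives the subtype MM1. Fine spongiform change and synaptic PrP staining would support that assignment. The service can report it on this basis without any animal transmission.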